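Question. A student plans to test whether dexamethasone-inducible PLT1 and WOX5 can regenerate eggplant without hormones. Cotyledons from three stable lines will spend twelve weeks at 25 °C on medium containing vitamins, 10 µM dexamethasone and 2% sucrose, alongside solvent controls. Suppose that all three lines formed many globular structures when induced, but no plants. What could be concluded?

Model answer. Only one sustained level of stimulation is tested. Because yield often falls beyond an optimum, failure can mean too much as well as too little. For unknown reasons, heavily seeded Porphyromonas gingivalis can leave coverslips bare where a dilute inoculum builds a biofilm.

Plate-wide inducer could be the heavy seeding here, so declaring the genes insufficient might discard a workable method. The result would show only that this regime starts development without completing it.

In tomato, such medium causes mass arrest at the globular stage, while local delivery gives fewer embryos that can form plants. To see whether eggplant behaves likewise, load alginate beads at 10 µM and place them on the upper surface of cotyledons on inducer-free medium. Include solvent-only beads and the original treatment, and compare cotyledonary embryos and rooted plants per explant.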